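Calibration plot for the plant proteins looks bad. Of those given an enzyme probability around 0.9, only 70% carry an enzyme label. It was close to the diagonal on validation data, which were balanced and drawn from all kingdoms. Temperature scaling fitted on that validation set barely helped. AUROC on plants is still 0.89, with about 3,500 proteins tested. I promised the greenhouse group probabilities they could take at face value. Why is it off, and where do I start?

The likeliest cause is that enzymes are rarer in your plant set than in your balanced validation set. The model's probabilities assume a 50% base rate, and at about 20%, a calibrated 0.9 becomes 0.69, almost exactly what you see. AUROC is unaffected by base rate, and temperature scaling cannot supply the offset you need, especially when fitted on data that were already calibrated.

Start by counting the fraction of plant proteins labeled as enzymes. Call it f, add ln(f/(1 − f)) to every logit, and replot. At 20%, that means subtracting 1.39. If the curve returns to the diagonal, you have your explanation.

If a gap remains, check the labels. Plant annotation is patchy, so some of that 30% may be unlabeled enzymes. Read about 50 high-scoring negatives, looking for families such as cytochrome P450s, glycosyltransferases and kinases, and compare calibration on a well curated subset, allowing for its own base rate. Fix or exclude doubtful labels by a consistent rule before calibrating, or you will be estimating the chance that a protein has been annotated.

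The remaining possibility is that the model behaves differently on plant families. For that, fit a logistic regression with both slope and intercept to the logits of reliably labeled plant proteins (Platt scaling). Your 3,500 are ample for five-fold cross-validation, keeping homologous clusters together because plants have so many paralogs. Use isotonic regression if the held-out curve is still clearly bent.

Before handing anything over, ask the greenhouse group what they will submit. A whole proteome and a shortlist of metabolic candidates have different base rates and need different offsets. You can keep your promise for proteins resembling your calibration set, and it will help to give them the observed enzyme fraction and a confidence interval for each score band.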